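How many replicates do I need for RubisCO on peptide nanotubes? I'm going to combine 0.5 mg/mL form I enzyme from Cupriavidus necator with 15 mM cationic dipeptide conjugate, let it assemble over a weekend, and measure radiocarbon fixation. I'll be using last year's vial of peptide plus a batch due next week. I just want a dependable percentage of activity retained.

A percentage from that protocol combines two things: the effect of sitting on a nanotube and the effect of soaking in peptide that has yet to assemble. For some of these conjugates, the first is slight while the second clearly inhibits bacterial RubisCO. Aged powder may contain tubes already and usually gives higher activity, so your vials could disagree however many replicates you run.

Change the order instead. Put your 15 mM peptide, without protein, in 50 mM Bicine-NaOH and 10 mM magnesium chloride (pH 8.0). Sonicate for 15 seconds and leave it on the bench for 64–72 hours. Ultracentrifuge it (418,000 g, one hour, 4 °C) and keep only the pellet. In new buffer, mix roughly 0.8 mg/mL tubes with your 0.5 mg/mL enzyme. After 16–20 hours at 4 °C, spin down, resuspend, and assay. Around 50–80% retention is a reasonable expectation.

Whether the inhibitor is monomer, as seems likely, or residual trifluoroacetic acid makes no difference to this advice. Treat both vials this way and replicate those preparations.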